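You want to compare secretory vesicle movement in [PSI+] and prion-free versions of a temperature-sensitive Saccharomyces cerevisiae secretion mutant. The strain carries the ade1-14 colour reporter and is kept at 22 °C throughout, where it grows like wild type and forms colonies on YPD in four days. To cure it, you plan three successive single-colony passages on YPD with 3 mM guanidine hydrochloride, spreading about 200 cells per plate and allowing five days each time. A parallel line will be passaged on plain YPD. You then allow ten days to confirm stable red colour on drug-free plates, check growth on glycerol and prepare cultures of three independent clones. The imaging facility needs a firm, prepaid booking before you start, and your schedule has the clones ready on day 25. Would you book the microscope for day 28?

Guanidine cures [PSI+] by inhibiting Hsp104, so that prion seeds stop multiplying and are diluted as cells divide. A full-sized colony represents about twenty generations, and three such passages should be ample. The red colour on drug-free plates will confirm curing, while glycerol will expose the respiratory mutants that guanidine can induce. With about 200 colonies per plate, I am not worried about finding three good clones, provided the colonies grow.

That condition matters because guanidine can also slow the divisions on which curing depends. The four-day figure comes from plain YPD, and the parallel line will only confirm it. Normal growth at 22 °C shows that the mutant secretion protein works well enough without added stress, but says little about its reserve. Millimolar guanidine is far too dilute to act as a general denaturant. However, it accumulates in cells and inhibits a chaperone, and a strain with a marginal protein and potentially altered membrane traffic may tolerate it much worse than wild type does.

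How much slowing can the schedule absorb? Five days per passage allows colony formation to take a quarter longer than usual. Spending all three spare days raises that to six days per passage. If colonies need eight days, the passages take 24 and the clones are ready on day 34. I could pick smaller colonies and probably still cure them under moderate inhibition, but that would not help if few cells formed colonies at all. Nor would I expect to recover much from the last ten days, since colour development and growth on glycerol are slow at this temperature.

The schedule may well hold, but its most important rate is unmeasured, and I would learn it only after paying. I would not book day 28 yet. I would first spread this strain on YPD with and without 3 mM guanidine at 22 °C, compare colony number and size at five days, and then book a date calculated from the passage time it actually needs.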